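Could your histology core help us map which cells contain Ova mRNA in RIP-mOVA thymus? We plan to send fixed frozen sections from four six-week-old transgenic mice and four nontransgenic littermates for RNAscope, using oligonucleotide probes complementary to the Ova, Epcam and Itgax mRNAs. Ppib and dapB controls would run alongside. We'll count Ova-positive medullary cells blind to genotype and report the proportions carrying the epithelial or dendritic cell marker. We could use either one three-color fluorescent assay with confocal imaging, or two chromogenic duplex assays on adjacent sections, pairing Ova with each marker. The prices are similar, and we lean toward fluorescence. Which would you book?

The likely finding is a sparse population of Ova-positive medullary cells, mostly carrying Epcam and perhaps occasionally Itgax. Nonspecific probe binding or thymic autofluorescence could produce similar spots, but both would also appear in nontransgenic littermates, and dapB reveals background from the assay itself. Counting blind to genotype prevents expectation from creating the difference. Dendritic cells can acquire ovalbumin protein from epithelium, but probes complementary to the mRNA will not detect that protein. Acquired RNA remains possible, although the stated aim is to identify cells containing the message, which requires no claim about where it was transcribed.

Apparent double labeling could also arise because dendritic and epithelial cells lie tightly against one another. Here the formats differ. Chromogenic imaging collapses the section's thickness, and each duplex shows only one lineage marker, so Ova in an unstained epithelial cell could be credited to an overlapping dendritic cell. Adjacent sections cannot reliably resolve this, since they do not contain exactly the same cells. Three-color confocal imaging shows both candidate owners around the same Ova signal and separates them in depth. It also gives both proportions from one set of cells, including those with both markers or neither.

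If little or no Ova appeared, degraded RNA or poor pretreatment would be the main technical explanations, and Ppib would expose them. Epcam and Itgax provide further evidence that hybridization worked in the very section being scored. Rare expression could still make counts small, but that affects both formats, and both can detect individual transcripts. Chromogenic slides are easier to scan over large areas and avoid autofluorescence, yet the search is confined to the medulla and the background controls are already in place. Four mice per genotype is reasonable for this descriptive map.

At similar prices, the more reliable assignment of signal to cells decides the matter. Book the three-color fluorescent assay with confocal imaging, using the proposed animals and controls.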